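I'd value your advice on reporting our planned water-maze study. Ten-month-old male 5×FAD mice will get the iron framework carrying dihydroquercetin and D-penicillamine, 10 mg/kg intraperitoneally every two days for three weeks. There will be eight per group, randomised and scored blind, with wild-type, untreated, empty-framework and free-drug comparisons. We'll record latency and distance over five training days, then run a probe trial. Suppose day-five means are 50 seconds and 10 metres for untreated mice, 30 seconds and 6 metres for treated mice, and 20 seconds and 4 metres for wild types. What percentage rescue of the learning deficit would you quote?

Escape latency responds both to how far a mouse swims and to how fast it swims, so I would first ask whether treatment could simply be improving movement. That is a fair concern in ten-month-old 5×FAD mice, which can have motor impairments. To turn 50 seconds into 30 with no better navigation, treated mice would have to swim about 67% faster along the same 10-metre path. Your numbers show otherwise: 10 metres in 50 seconds, 6 in 30 and 4 in 20 all give 0.20 metres per second. Treated mice arrive sooner because their routes are shorter, so speed or floating is not a credible explanation.

Routes could also shorten without better spatial memory, for example if mice stopped hugging the wall or learned to circle at the platform's distance from it. In that case, you would expect little preference for the target quadrant in the probe trial despite good training scores. A difference unrelated to learning would also tend to appear in the earliest trials. Your tracks, learning curves and probe already let you examine these possibilities, and nothing in the supposed results points to them. They bear on how specifically you can claim spatial memory, without changing the size of the acquisition improvement.

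I would quote about 67% rescue of the day-five deficit. For latency, that is (50 − 30)/(50 − 20), and for distance it is (10 − 6)/(10 − 4). You could write, “Treatment closed approximately two-thirds of the day-five acquisition gap between untreated 5×FAD and wild-type mice in both escape latency and path length, with similar swimming speeds.” Give the group means and a confidence interval alongside it, and report probe retention separately. The empty-framework and free-drug groups will tell you how much of that benefit requires the complete formulation.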